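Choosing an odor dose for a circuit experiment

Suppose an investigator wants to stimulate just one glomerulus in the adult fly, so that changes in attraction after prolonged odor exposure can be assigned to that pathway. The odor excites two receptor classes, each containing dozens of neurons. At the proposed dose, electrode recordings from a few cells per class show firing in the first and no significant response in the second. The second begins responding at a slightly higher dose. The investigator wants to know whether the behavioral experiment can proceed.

The design depends on the second glomerulus being inactive, which the recordings have not established. About one added spike per neuron is easily lost in spontaneous activity, even after a few cells are averaged. Summed across dozens of converging axons, it may produce measurable calcium and drive postsynaptic cells. Behavior attributed to one pathway could then involve two. Image the second glomerulus before fixing the dose.

1. Use the second class's confidence interval as an upper bound on its response, and use its dose-response curve to select a plausible increment, Δr.
2. Obtain the trial-to-trial standard deviation of its firing rate, σ. Poisson firing at rate r, counted for time T, gives σ = √(r/T).
3. Compute d′ = Δr√N/σ for N axons. With assumed values of Δr = 1.5 Hz and σ = 4 Hz, a single cell yields about 0.4, while thirty-six yield a little over 2. Imaging noise and correlated activity lower this estimate.
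4. Given high convergence and clear spiking at a slightly higher dose, expect a weak terminal signal.
5. Label the whole class, treat its terminals as one region, and average ΔF/F across presentations within each animal.
6. Test whether the signal exceeds solvent and increases with dose, ideally checking projection neurons too. If it does, dilute further and seek a dose at which only the first glomerulus responds detectably.

No standard dilution factor can replace this measurement. Better detection by imaging has little direct evidence across receptors, and delivery systems differ. Sparse labeling or poor optics can also remove the advantage.

Finally, obtain both imaging and spike dose-response curves after exposure. Adaptation can reduce firing while leaving terminal calcium undiminished, so stable fluorescence does not prove stable receptor sensitivity. Where the curves disagree, examine presynaptic inhibition, synapse number and terminal calcium regulation before assigning the behavioral change to the receptors.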